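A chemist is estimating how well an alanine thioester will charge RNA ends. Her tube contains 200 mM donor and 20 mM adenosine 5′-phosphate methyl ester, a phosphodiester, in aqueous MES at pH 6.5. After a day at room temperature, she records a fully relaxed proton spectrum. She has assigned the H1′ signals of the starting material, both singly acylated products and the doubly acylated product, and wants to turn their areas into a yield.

Each molecule contributes one H1′ proton, so each area equals a shared constant times concentration. Taking a ratio cancels the constant:

Yield = (2′-ester + 3′-ester + bis-ester areas) / total H1′ area.

This ratio would understate RNA charging with a 5′-phosphate monoester, whose extra charge probably raises the diol's pKa. Plain nucleoside would then be the better model. Her acceptor, however, is a singly charged diester, just as in RNA, so she can use the ratio directly. Agreement between labs is uneven, so she should check the estimate on a short duplex.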